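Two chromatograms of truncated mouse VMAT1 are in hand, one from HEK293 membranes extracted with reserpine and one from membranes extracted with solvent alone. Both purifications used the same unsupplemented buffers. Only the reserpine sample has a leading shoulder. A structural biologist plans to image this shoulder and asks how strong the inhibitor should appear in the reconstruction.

A map averages particles, so ligand signal scales roughly with P(bound during extraction) × P(retained, given binding). Either factor can approach zero in detergent, however tenaciously reserpine binds energized membranes. The shoulder constrains neither, and may contain a host complex instead of oligomers; check its composition by mass spectrometry.

Loading after purification bypasses both factors and can work without a proton gradient. It follows that the collected shoulder should receive 100 µM reserpine, above the transporter concentration, for two hours on ice. Reports disagree on how generally this applies, so reconstruct an aliquot without that addition and compare pockets.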